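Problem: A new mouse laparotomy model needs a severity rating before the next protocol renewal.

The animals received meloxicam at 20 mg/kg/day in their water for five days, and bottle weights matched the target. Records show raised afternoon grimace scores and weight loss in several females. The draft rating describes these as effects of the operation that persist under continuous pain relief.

Action: Hold the rating, because the regimen could explain both findings. Mice drink mostly at night, and meloxicam's half-life is about 2.3 hours. The fraction left without drinking is 0.5^(hours ÷ 2.3), or 16% after six hours. Afternoon levels can therefore fall below the estimated therapeutic range despite correct bottle weights, although lost pain relief is unproven. This course can also injure the gut and make females especially ill. Have your veterinarian examine affected mice promptly and change the drug or route, then rate the operation under the revised treatment.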